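A formulator would naturally take steady average particle size to mean a stable drug suspension. But sparse needles can be growing, probably at the expense of fine crystals, while the instrument describes the plentiful small particles. Only direct inspection rules on the needles.

Plant breeders meet something similar when a resistance gene relieves viral yellowing but leaves curling intact. A single disease rating follows the stubborn symptom and undersells the gene. Both measures let what stays the same obscure what changes.

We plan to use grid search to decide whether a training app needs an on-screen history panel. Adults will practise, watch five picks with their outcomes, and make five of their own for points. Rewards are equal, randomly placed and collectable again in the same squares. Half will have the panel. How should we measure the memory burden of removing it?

Any group figure will blend users who may react differently, turning a big shift in some into an apparent small shift throughout. Users who adopt another strategy correspond to the needles or the yellowing, and their lost points would inflate our estimate of forgetting. Unlike needles, they won't escape sampling, so we need only sort the records.

Hiding a demonstration can prompt a minority of adults to repeat it exactly, misses included, despite practice and good comprehension. The reason is unknown. Before reporting a memory burden:

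1. Give both groups the same range of demonstrations, from no hits to five.
2. Plot each person's omitted hits and repeated misses separately.
3. Classify as copiers those matching the whole set on at least half their trials, excluding five-hit demonstrations. Try nearby cutoffs too.
4. Report copier prevalence, and the gap with and without copiers. This split is descriptive, since the panel affects who copies.
5. Probe recall of locations and outcomes separately, and ask what people were trying to do.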